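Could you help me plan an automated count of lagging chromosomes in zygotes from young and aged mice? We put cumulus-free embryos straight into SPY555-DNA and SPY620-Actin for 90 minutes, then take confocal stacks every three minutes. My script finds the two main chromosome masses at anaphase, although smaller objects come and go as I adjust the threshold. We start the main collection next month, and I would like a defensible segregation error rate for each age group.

Improve the labeling before tuning the threshold, because a laggard too faint to detect gets scored as a normal division. In both age groups, dissolve the zona pellucida with acid Tyrode's, wash immediately in KSOM, and only then stain. Small as these dyes are, removal reportedly brightens zygotes considerably. The evidence is qualitative and from one laboratory, so verify it against intact siblings. Choose fresh exposures on zona-free embryos, since your present ones could saturate the main masses and obscure nearby laggards. Confirm normal cleavage timing against unstained intact and zona-free controls, then fix one threshold and count.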